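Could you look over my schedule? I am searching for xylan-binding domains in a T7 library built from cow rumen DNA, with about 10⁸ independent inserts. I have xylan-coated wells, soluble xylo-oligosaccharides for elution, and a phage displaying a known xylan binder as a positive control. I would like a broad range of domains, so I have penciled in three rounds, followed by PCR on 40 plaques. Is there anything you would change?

Schedule eight rounds, and archive the lysate from each. Net gain on glycan wells can be as low as 10- to 15-fold per round, although each phage carries several copies of its domain and you elute with sugar. Three rounds at 15-fold would bring a single library clone to roughly one in 30,000. Your 40 plaques would almost certainly miss it, however broad the pool remained.

That rate is a thinly supported starting value, so put your control to work. Mix it into insertless phage at 10⁻⁴, 10⁻⁶ and 10⁻⁸, pan, and track its fraction f by plaque PCR. The factor by which its odds, f/(1−f), rise per round is E. Then use n = log(target odds / starting odds) / log(E). With E at 10–15, climbing from 10⁻⁸ to 10% requires six or seven rounds.

For the library, start with about 3,000 copies per clone, and switch between 3% BSA and 5% skim milk every two rounds. Sequence recurring inserts and verify binding with purified protein. Expect few survivors. For more breadth, deep-sequence the earlier lysates.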